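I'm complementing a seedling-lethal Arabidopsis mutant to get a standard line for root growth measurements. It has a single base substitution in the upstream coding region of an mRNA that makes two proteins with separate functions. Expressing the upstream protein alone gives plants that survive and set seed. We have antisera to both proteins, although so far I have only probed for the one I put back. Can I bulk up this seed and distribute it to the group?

Probe for the other protein first. Your substitution sits in its message too, and could reduce its production without altering its sequence. Plants may set seed on an amount that cannot sustain normal root growth. This concern rests on one fly allele, so it needs testing in your plants.

Meanwhile, make a line with both coding regions intact in their original arrangement, using the promoter that already works. Treat that as the default standard.

Harvest wild type, mutants and both complemented lines before the mutant seedlings fail. On replicate blots, divide the downstream protein's signal by the loading control, then by the corresponding wild-type ratio. If only the two-gene construct corrects a deficit, the mutation affects both products. If the protein is clearly normal without it, your existing design is fine.

Before sharing seed, score all seedlings, including stunted ones, for defects linked to the downstream protein, and compare roots with the parental accession. Check for overdose using zero, one and two transgene copies in wild type, with controls for insertion position.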